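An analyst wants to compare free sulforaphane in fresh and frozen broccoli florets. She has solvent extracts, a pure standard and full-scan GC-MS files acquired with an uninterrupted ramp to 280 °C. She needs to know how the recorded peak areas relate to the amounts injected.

Heat converts sulforaphane to faster-moving 3-butenyl isothiocyanate, and conversion grows with temperature and time. Passage through a 225 °C inlet split 20:1, or a hot transfer line, is brief and costs little. Column passage takes minutes. Product born at different positions arrives at different times, forming a hump before sulforaphane that its normal early peak omits. Therefore, hold the oven at 150 °C until sulforaphane elutes, and check the standard's entire m/z 113 trace. The loss's size is uncertain, so test faster programs against this hold using an internal standard.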